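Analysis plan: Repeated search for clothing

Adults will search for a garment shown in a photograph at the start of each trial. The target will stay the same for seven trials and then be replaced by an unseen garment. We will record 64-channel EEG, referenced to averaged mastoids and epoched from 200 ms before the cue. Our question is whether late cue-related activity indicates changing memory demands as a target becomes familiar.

We will establish polarity and topography before naming or testing the late component, using repetition-collapsed Fz, Cz and Pz traces and a 475–700 ms map. Photographs can elicit a diminishing negativity, which conventional late positive component scoring would misread as growing load.

Sustained frontocentral negativity will be provisionally labelled a negative slow wave and quantified as signed mean Cz voltage. Rising values will denote a smaller component. Centroparietal positivity will receive conventional scoring. The N2 (200–250 ms) and N400 (350–450 ms) will be analysed independently of it.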